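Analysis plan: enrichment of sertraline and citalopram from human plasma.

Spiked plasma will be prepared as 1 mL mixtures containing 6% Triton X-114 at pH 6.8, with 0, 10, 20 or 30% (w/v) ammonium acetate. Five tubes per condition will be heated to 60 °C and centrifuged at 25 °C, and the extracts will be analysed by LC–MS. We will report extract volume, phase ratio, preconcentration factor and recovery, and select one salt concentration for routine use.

Isolation will depend on the number of layers. At 20 or 30% salt, the surfactant-rich phase can lie between two aqueous layers, and decanting removes only the upper one. Treating every tube alike would therefore count salty water as extract in the high-salt conditions. Close agreement among replicates would not exclude this bias.

1. We will inspect a pilot plasma tube at each concentration, count its layers, and locate the viscous phase. Evidence for the layer order is limited, and the point between 10 and 20% at which it changes is unknown.
2. We will decant the upper aqueous layer and record its volume, Vupper.
3. Wherever three layers form, we will pass a microsyringe to the tube bottom, slowly withdraw the lower aqueous layer, and record Vlower. For two layers with surfactant underneath, decanting will suffice and Vlower will be zero.
4. We will re-spin the isolated phase and remove any remaining aqueous liquid.
5. We will then measure the surfactant volume, Vs, and dilute with a recorded volume of ethanol.

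The phase ratio will be Vs/(Vupper + Vlower). The theoretical preconcentration factor will be Vsample/Vs, with Vsample defined as the whole mixture and the ethanol dilution accounted for separately. Omitting step 3 would understate preconcentration by a factor of 1 + Vlower/Vs.

Recovery will be calculated by comparing samples spiked before extraction with blanks spiked afterwards. We will assay the removed layers for lost drug and assess matrix effects separately.

We will favour 10% salt if it gives two layers and adequate recovery. Because both drugs are basic, we will address poor recovery by raising the pH to about 10 before considering more salt. Any such change will require a new pilot inspection.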